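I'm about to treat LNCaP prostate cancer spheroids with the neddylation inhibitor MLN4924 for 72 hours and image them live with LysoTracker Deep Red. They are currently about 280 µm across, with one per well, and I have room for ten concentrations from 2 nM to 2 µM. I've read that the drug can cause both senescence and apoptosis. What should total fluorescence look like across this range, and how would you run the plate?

Expect a falling curve that closely follows ATP. Deep Red stains the living outer layers, making its total a measure of viable tissue. The drug's link to senescence might suggest a peak at intermediate doses, but over three days arrest raises mean intensity only slightly, while treated spheroids fall well behind controls in size.

Keep your low concentrations. In a sensitive line, the decline can be well under way in the tens of nanomolar, severalfold below doses that activate caspases or break spheroids apart. Overlapping arrest and killing will give one sigmoid. If they separate, you should see a modest drop followed by a larger one.

Here is how I would run it.

1. Check that controls will stay under about 450 µm, since bigger spheroids develop apoptotic cores untreated. Measure ATP in spare wells on dosing day.
2. Add a caspase-3/7 probe together with the drug or vehicle.
3. At 72 hours, add 20 nM Deep Red. Follow uptake, which should begin to plateau near eight hours, and use one reading time throughout.
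4. Export total fluorescence, mean fluorescence, area and roundness, calculated as perimeter²/(4π × area). A crumbling spheroid can appear to grow, but its index rises above one.
5. Express results relative to vehicle, and estimate an EC50 halfway down each step.
6. Assay ATP in the imaged wells. Investigate EC50 differences beyond about twofold, or a phase seen in only one assay.
7. Locate the dose where final ATP matches starting ATP. Provisionally call lower doses cytostatic and higher ones cytotoxic. Small, intact spheroids with preserved brightness and little caspase signal support arrest, while dim, caspase-positive ones support killing.

The evidence behind this advice is narrow. Repeat the ATP comparison if you treat beyond four days, change cell line or LysoTracker variant, or add a drug that acts on lysosomes.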